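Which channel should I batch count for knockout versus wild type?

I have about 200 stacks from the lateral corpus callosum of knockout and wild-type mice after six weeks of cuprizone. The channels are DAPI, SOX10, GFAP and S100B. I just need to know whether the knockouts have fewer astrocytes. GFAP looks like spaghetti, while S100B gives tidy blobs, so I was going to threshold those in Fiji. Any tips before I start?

You probably want the spaghetti. In lateral callosum, S100B can be absent from about one in three GFAP-positive cells, even though it catches nearly all of them at the demyelinating midline. A knockout that merely changes who expresses S100B could look as though it had lost astrocytes.

That fraction rests on little evidence and may not hold in your mutant, but your four channels let you check. Take position-matched stacks from each genotype, ignore SOX10-positive cells, and hand-score GFAP only (G), S100B only (S) and both (B). Work out (G+B)/(G+S+B) for GFAP and (S+B)/(G+S+B) for S100B. These are best-case coverages, as double negatives go unseen. Batch count whichever channel stays high and similar across genotypes.

For GFAP, segment nuclei in 3D, expand each into a shell, and require signal connected to a cell body or its emerging processes. Test against blinded counts in both genotypes, and go manual if necessary. Label your graph "GFAP-positive astrocytes," and get independent confirmation before claiming fewer cells overall, since GFAP also tracks reactivity.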